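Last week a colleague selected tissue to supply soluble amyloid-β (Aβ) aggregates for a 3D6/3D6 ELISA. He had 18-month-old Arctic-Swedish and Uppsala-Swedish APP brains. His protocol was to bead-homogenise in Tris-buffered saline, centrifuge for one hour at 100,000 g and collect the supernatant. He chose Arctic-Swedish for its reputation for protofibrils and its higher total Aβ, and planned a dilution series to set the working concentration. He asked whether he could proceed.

Signal in this assay arises from aggregates that are released during homogenisation, remain in the liquid after centrifugation and offer at least two accessible 3D6 sites. The spin therefore determines which aggregates are counted.

Choosing a line for its protofibrils or total Aβ can mislead when extracts are cleared at only 16,000 g. Fragments of diffuse plaques probably stay suspended at that force, so Uppsala-Swedish brain can outperform a line with more peptide locked in dense cores.

My colleague, however, collects his supernatant after an hour at 100,000 g. Those large fragments go into the pellet, and the diffuse deposits give Uppsala-Swedish no such advantage. He will be measuring aggregates that stay soluble under ultracentrifugation, for which Arctic-Swedish is the sensible choice of the two. Direct evidence is limited, but it points the same way as his reasoning.

I told him to go ahead. He should prepare the Arctic-Swedish extract as planned, draw off the supernatant without disturbing the pellet, and use his dilution series to confirm the signal and set the working concentration.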